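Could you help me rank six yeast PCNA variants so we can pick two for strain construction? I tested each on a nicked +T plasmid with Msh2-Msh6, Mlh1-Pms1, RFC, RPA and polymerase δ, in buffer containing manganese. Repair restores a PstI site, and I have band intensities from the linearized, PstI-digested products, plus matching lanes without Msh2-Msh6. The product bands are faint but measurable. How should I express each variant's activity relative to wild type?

Get new backgrounds before ranking. PstI nicks the insertion-free strand of unrepaired +T DNA, so a nearby Mlh1-Pms1 nick opposite gives "repair" fragments without synthesis. Your variants may stimulate that nicking differently.

For each variant and wild type, run complete and polymerase-free tubes, keeping Msh2-Msh6 and everything else. Calculate 100 × fragments / (fragments + full-length linear DNA), subtract the polymerase-free value, then normalize to corrected wild type. Report both raw values.

Don't subtract your lanes lacking Msh2-Msh6, which lose the nicking and can gain polymerase δ strand displacement. Test mispair dependence with binding-defective Msh2-Msh6(F337A).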